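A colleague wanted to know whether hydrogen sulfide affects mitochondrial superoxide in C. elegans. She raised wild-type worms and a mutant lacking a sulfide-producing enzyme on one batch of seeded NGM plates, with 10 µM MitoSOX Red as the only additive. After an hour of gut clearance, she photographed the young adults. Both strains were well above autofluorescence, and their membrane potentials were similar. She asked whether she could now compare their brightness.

Go ahead and compare the strains as planned. Growing worms on the dye becomes a problem when a compound on the same plate interferes with it. Sodium GYY4137 at 100 µM, for example, can quench MitoSOX and imitate a fall in superoxide, which calls for a worm-free compatibility test and separate staining. Here, sulfide was altered by mutation, and the plates held no donor, so neither extra step is needed. Measure the terminal pharyngeal bulb in raw images taken at fixed settings, subtract each strain's autofluorescence, and compare across independent replicates.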